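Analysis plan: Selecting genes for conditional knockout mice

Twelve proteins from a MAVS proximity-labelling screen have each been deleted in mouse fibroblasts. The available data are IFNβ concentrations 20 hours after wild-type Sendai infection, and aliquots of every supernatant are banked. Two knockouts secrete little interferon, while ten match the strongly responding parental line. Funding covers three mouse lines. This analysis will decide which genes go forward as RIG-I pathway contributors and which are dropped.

Initial classification. The ten unchanged lines will be labelled unresolved. Wild-type Sendai readily exposes the loss of core components, but interferon can stay high and equal when a partial or branch-specific contributor is missing. Ranking on the existing data could therefore discard good candidates.

Primary comparison. Each line will receive wild-type Sendai and established C- or V-antagonist-deficient strains at matched dose and time, as well as Newcastle disease virus and transfected in vitro-transcribed dsRNA. We will calculate knockout-to-parental response ratios separately for each stimulus across independent experiments. Transfected long poly I:C will assess MDA5 involvement.

NF-κB endpoint. IL-6 will be measured beside IFNα and IFNβ, with banked aliquots assayed first. Reduced IL-6 will be followed up by NF-κB DNA binding. A confirmed defect will count even where interferon is intact.

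IRF endpoints. IRF3 dimerisation will be recorded, but a normal result will exclude no gene. IRF7 activity will be followed through non-α4 IFNα transcripts and secreted IFNα, including early samples because transcript differences may invert by 24 hours. For phosphorylation assays, IRF7 will be expressed equally across genotypes to overcome its low resting abundance. Because it degrades after stimulation, the measure will be phospho-IRF7 at time t divided by total IRF7 at time zero.

Validation. Lines with defects will be reconstituted and challenged with the stimulus that revealed them. Control of viral replication will also be compared.

Decision rule. Genes with rescuable defects under several stimuli will take priority for mice. Residual interferon will be read as a possible parallel route. Genes will be dropped as dispensable in fibroblasts only after normal results across stimuli and branches, with redundancy noted as possible.

Limitation. Masking is documented for a single adaptor in mouse fibroblasts, with little replication, so we assume no particular number or size of hidden effects.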